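Anyone making bacterial extract for cell-free protein synthesis might assume that more sonication gives a better extract. Yet excessive sonication lowers activity. A warm incubation and another spin, dispensable for a common strain after moderate treatment, then help restore it, possibly by clearing debris.

Microbiologists meet a similar reversal when donor bacteria deliver gene-editing DNA by mating. Surplus donors engage recipients repeatedly and can kill them, unless the DNA carries a gene that limits further mating. In both cases, extra force can cost yield unless something else changes too.

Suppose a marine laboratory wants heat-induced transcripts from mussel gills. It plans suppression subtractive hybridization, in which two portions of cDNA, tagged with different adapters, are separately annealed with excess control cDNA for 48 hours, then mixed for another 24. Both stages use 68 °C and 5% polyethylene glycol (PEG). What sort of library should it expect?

The 48 hours correspond to the heavy sonication or the crowd of donors, though the mechanism differs. Long annealing removes shared sequences, but also depletes the single strands that must later pair into amplifiable molecules with both adapters. With mammalian cDNA, going beyond roughly 18 hours at constant PEG can leave no library. Mussels may have another limit, but a laboratory expecting a small, pure library should suspect that it will get none.

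With extracts, moderation is usually best. Here the long treatment can win, provided that the second stage is driven harder. Mix the portions without denaturing and raise PEG to 15%, which increases effective concentrations and restarts annealing. Try 8-hour and 48-hour first stages, each with and without that increase, and keep the best-enriched condition that amplifies reliably.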